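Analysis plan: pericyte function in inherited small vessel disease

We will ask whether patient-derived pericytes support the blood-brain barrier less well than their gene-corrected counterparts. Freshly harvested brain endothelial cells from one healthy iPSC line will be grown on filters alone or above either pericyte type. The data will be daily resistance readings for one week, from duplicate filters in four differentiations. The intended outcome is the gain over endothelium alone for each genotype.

The primary analysis will use filters seeded with 10 µM Y-27632. Plating fresh cells without this ROCK inhibitor can roughly halve monoculture resistance, a loss that pericytes repair. A genotype difference against that baseline could reflect unequal relief of plating stress and be misread as defective barrier induction.

Both compartments will be switched to inhibitor-free endothelial medium at 24 hours, before any filter meets pericytes. Because support for this step is narrow and may not carry over to our line, all three groups will also be seeded without inhibitor from the same harvest.

We will calculate TEER as (resistance − blank resistance) × filter area, reporting absolute peaks and curves scaled to each differentiation's inhibitor-treated monoculture peak. Contrasts will be paired by differentiation.

A gain will be classified as enhancement if it exceeds a high, stable, inhibitor-treated monoculture. It will be classified as rescue if it occurs only without inhibitor and ends near that monoculture's value. Neither confluence nor junction staining will count as proof of a sound control. Conclusions will cover paracellular tightness only.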